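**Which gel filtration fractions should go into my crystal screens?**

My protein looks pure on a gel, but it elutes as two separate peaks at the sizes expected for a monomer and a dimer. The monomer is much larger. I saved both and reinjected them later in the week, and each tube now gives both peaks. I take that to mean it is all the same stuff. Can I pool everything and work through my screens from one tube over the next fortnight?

**Best answer**

I would separate them right before setting drops. A column can only resolve forms that exchange slowly relative to the run, so you have two different samples for a while after elution. Possibly just one crystallizes, and a fortnight in the fridge could cost it that ability. Don't trust the original proportions either, because a small dimer peak can overtake the monomer within days.

Try this with your next batch.

1. Put a third to a half in the fridge at 4 °C, at several mg/mL if it stays soluble. Dilute protein makes less dimer.
2. Run the rest now. Collect the peaks individually, skip the overlap and set drops immediately. Snap-freeze what remains in small portions.
3. Follow the refrigerated share with daily analytical runs for at least three days, always loading the same volume and concentration. Plot D/(M + D), where D and M are the dimer and monomer areas. A single overnight check can mislead you.
4. When the plot flattens, run that share preparatively. Go sooner if the void peak rises or total area drops, and skip ageing if the ratio never changes. Run gels with and without reductant to look for clipping and disulfides.
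5. Have your plates waiting. Concentrate each pool and give both the same screens straight away, at the same mass concentration and temperature.
6. Reinject the pools one and three days later. As yours interconvert, future drops need newly separated or promptly frozen material. Confirm on the column that a thawed portion is still the form you froze.
7. Write the form and hours since elution on every plate. If a hit won't repeat, try freshly separated protein first. Keep plates for months, as better crystals sometimes come late.

This advice rests on qualitative experience with a single protein, without a comparison against unseparated material. Yours might prefer the monomer or change at another pace, which is why you measure and screen both.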